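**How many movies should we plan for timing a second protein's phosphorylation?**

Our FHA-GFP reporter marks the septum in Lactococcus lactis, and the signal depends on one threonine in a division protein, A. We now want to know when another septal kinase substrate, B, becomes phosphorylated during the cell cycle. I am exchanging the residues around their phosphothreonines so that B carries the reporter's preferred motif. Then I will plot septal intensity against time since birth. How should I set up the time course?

**Best answer**

First establish whose phosphorylation you would be timing. After the exchange, A may still recruit the reporter and B may recruit none, giving you a convincing curve for the wrong protein. An FHA domain can contact surfaces outside the phosphopeptide, and A may also supply most of the accessible phosphothreonine.

Confirm that both chimeras are phosphorylated, then change each one's phosphothreonine to alanine separately and image, checking morphology too.

If the signal still depends on A, model the domain against both whole phosphoproteins and find contacts unique to A. Mutate these in A, in the reporter, and in both. Weaker recruitment supports a contact only if phosphorylation and reporter abundance hold steady and no aggregates form. Also try FHA domains with different peptide preferences. If they all follow A, suspect site availability.

You could then give B the extra surface along with the motif, in cells lacking A's site, although this is unproven. Plan the movies once the signal requires both the kinase and B's threonine in the strain you will actually film.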